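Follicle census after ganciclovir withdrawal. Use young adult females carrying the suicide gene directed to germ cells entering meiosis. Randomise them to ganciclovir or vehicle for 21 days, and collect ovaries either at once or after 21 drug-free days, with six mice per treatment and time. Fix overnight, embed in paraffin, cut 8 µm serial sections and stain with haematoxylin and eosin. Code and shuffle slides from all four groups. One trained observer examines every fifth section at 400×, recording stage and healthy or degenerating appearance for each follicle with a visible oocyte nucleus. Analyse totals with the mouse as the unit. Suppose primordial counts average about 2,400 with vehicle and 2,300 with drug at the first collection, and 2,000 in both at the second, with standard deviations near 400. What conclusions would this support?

Let's start with the counting, since primordial follicles are easy to miss or misclassify. We have one trained observer, coded and shuffled slides, and a visible-nucleus rule, so errors should affect all groups similarly. To hide a real loss, they would have to add hundreds of follicles selectively to treated ovaries, and we have no reason to expect that.

Next we ask how large an effect could hide in the scatter. With standard deviations of 400 and six mice per group, each difference has a standard error near 230 and a 95% interval of roughly ±500. Our differences are 100 and zero, so losses beyond about a quarter of the pool are unlikely, while small ones remain possible. The shared fall of 300–400 fits normal ageing.

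We can conclude that ganciclovir caused no detectable primordial follicle depletion, either immediately or three weeks later, and that there is no sign of a rebound. Provided the construct kills its intended targets, this supports a reserve that needs no substantial input from cells newly entering meiosis over this period. It doesn't exclude a small contribution.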